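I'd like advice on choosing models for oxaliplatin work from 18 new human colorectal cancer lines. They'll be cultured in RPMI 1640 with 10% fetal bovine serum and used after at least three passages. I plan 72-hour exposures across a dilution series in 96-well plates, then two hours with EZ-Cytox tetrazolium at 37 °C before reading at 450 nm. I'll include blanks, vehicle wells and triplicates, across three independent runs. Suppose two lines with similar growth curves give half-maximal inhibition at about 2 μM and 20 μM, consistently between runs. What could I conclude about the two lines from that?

The absorbance comes from formazan made by cellular reducing activity, so I read it as cell number multiplied by activity per cell. Could two equally sensitive lines look tenfold apart? A constant difference in metabolism cancels against each line's vehicle wells, and oxaliplatin at these concentrations should neither absorb appreciably at 450 nm nor reduce the dye.

I do wonder about arrested cells enlarging and remaining metabolically active, which could hide inhibition in one line. That can shift a curve modestly, but a tenfold shift would need a large, line-specific effect or a curve that flattens near 50%. With well-defined curves, I think that unlikely. Unequal numbers of divisions during exposure would be my other concern, but the similar growth curves largely remove it.

I would conclude that the 2 μM line is about ten times more sensitive to oxaliplatin under these 72-hour conditions, and I would choose the two as a relatively sensitive and relatively resistant pair. The result does not separate killing from arrest, identify a mechanism or establish clinical resistance, but it is a sound basis for selecting models.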